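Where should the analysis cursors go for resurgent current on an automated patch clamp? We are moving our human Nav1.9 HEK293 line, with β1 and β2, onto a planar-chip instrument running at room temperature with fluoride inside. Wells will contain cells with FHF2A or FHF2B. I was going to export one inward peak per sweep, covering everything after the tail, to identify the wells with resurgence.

Use two cursor regions. On a chip, as with a pipette, Nav1.9 develops a slow, sustained current on repolarization, and your wide search could flag FHF2B wells because of it. Only the quick early hump added by FHF2A is resurgent.

Program 20 ms at +30 mV from −120 mV, followed by 1 s steps spanning +10 to −100 mV. Compare normalized traces from both well types, then run the first region from 4 ms to just before the slow rise. This is a reasonable setting rather than an optimized one, and it can lose the very top of the hump. Export its inward peak divided by the transient peak at −30 mV. Put the second region after 990 ms.

The late current most likely comes from channels recovering and reopening where activation and availability overlap, since its voltage dependence fits that range. A separate persistent gating mode has not been excluded, but neither account moves your cursors.

Keep linear leak correction from closed-channel voltages, disable any zeroing to the end of the step, which would shrink the hump, and export both regions separately.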